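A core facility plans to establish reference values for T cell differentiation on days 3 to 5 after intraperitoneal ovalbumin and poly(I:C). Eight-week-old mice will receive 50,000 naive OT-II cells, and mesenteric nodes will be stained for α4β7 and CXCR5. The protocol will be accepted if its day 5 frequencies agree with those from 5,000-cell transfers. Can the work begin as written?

The reference values cover an interval, but acceptance depends on its end alone. Wherever living material turns over or catches up, an effect can appear and subside before it is inspected. Mineralized gels implanted under mouse skin illustrate the pattern: without a bone-inducing factor, mineral visible in the first three weeks can be absent from later scans.

The facility's acceptance test is its late scan. It should pass, yet the day 3 reference for gut homing would be too high, and users transferring few cells might conclude that their own priming was defective. That direction cannot be deduced from the implants. It is an observed property of this system, with no established mechanism.

Transfers of 50,000–200,000 cells give a greater α4β7+ fraction on day 3 than transfers of 5,000, contrary to the argument from competition. By day 5 the fractions are similar, while CXCR5 frequency shows no detectable dose dependence. Amend the plan to test 5,000, 50,000 and 200,000 cells on both days under identical immunization. For each marker and day, subtract the low-dose percentage from the high-dose percentage, and judge convergence with confidence intervals. Issue separate day 3 α4β7 values for each transfer size.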